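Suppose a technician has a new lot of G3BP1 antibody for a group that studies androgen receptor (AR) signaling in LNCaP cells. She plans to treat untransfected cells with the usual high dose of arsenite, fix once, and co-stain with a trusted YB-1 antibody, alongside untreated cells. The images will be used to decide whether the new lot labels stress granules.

**1. What would hastily rejecting her plan get wrong?**
It would treat an antibody check as a comparison of assembly speed.

**2. When does high-dose arsenite mislead?**
It misleads when testing AR's contribution. AR siRNA delays assembly in LNCaP cells under enzalutamide plus mild arsenite, but the delay disappears above about 100 µM arsenite.

**3. How should she proceed?**
She only needs plentiful granules, so she should keep the high dose and single fixation. She can accept the lot if its signal gathers in YB-1-positive granules after stress and stays diffuse in untreated cells.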